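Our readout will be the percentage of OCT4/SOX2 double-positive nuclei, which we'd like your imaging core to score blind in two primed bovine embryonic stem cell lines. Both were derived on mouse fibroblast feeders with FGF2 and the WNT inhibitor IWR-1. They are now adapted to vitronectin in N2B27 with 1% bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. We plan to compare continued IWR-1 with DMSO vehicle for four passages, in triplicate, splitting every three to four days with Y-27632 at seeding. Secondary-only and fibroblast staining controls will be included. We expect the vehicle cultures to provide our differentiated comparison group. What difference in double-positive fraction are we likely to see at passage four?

The expected difference depends on whether these cells still need IWR-1 in their present medium. If they do, withdrawal should release WNT/β-catenin signaling, promote differentiation and lower the double-positive fraction, probably with SOX2 falling first. If they do not, both arms should remain largely positive. Their history fits either case, since growth in the continuous presence of an inhibitor does not show that it is still required.

Inhibitor carryover is unlikely to hide a dependence. Four passages span 12 to 16 days, enough to wash out the compound and turn over existing OCT4 and SOX2 protein. Y-27632 is given to both arms at seeding, and blind scoring with the staining controls addresses false positivity. None of these measures, however, ensures that vehicle cultures differentiate.

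IWR-1 stabilizes AXIN and so promotes β-catenin destruction. Removing it should matter chiefly when there is a WNT signal to oppose. The lines were derived on fibroblast feeders, which can supply WNT ligands and other differentiation cues. That source is now gone, and the stated medium contains no added WNT agonist. Meanwhile, vehicle cultures retain FGF2 and Activin A on vitronectin, a combination that directly supports primed pluripotency. Withdrawal therefore removes a brake whose main purpose may have disappeared with the feeders, while leaving the maintenance signals intact.

The cells could make enough WNT themselves to differentiate, particularly with Activin present, and the two lines could differ in this respect. Nothing stated establishes that level of signaling. Even if some cells differentiate, repeated splitting may favor those that keep self-renewing, and early lineage bias need not extinguish either marker.

The better expectation is therefore little or no difference at passage four, with both arms remaining mostly double-positive, although endogenous WNT makes this uncertain and no precise percentage is justified. Laboratories have also had mixed results when withdrawing IWR-1 from feeder-free cultures. Vehicle cultures cannot be relied on as the differentiated group. The comparison should be run as a test of IWR-1 dependence, with one added arm per line, in serum-containing medium without FGF2, Activin A or IWR-1, to supply the differentiated reference.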